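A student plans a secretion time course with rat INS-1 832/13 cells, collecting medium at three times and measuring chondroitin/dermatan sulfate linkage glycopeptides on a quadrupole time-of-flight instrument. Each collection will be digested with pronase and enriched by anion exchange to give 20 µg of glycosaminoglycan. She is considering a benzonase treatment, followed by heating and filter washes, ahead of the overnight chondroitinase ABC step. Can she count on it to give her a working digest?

**1. What goes wrong if she leaves the treatment out?**

Nucleic acids are polyanions, so anion exchange collects them along with glycosaminoglycans. Even centrifuged, serum-free medium can contain them. They can crowd the chromatogram and inhibit the lyase, so that octasaccharide remnants outweigh hexasaccharides after a whole night of digestion. A search ending at six sugars then overlooks the main forms, and incomplete digestion could pass for a change in secretion. This happens in the tube, so her choice of spectrometer offers no protection.

**2. Can she rely on the treatment for these samples?**

Yes. In pronase-digested material from these cells, the full procedure reduces oligonucleotide interference and restores digestion. The heating and washing may supply part of that benefit, so she should keep both. Some longer remnants can still remain, which is why her mass list must include them. Extending the list alone would leave the oligonucleotide interference in place.

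**3. What exactly should she do at each time point?**

She should incubate the 20 µg with 20 mU benzonase for 2 hours at 37 °C in 50 mM Tris-HCl, pH 8.0, containing 1 mM CaCl2 and 2 mM MgCl2. Next she heat-inactivates the enzyme and spins at 500 × g for 2 minutes. The supernatant goes onto a 10 kDa filter for three water washes, each at 5000 × g for 5 minutes. This takes about three hours. Short chains could be lost, so she should try a smaller cutoff if they matter.

She then digests the retained material with the lyase and searches for remnants of six to fourteen sugars, allowing sulfation and sialylation. Matches within 15 ppm are verified manually, and intensities are totaled by size. She should adopt this whole sequence for all three collections.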